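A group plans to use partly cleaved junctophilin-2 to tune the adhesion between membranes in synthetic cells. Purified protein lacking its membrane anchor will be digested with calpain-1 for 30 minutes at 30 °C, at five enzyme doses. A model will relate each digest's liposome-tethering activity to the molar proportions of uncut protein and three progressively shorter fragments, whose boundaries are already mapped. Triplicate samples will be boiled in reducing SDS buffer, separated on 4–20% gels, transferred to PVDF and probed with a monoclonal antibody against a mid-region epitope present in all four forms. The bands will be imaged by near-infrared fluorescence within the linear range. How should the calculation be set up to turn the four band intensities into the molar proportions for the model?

We would naturally divide each band by the sum of the four. Every form carries one copy of the epitope, so signal counts molecules, and dividing by molecular weight would be wrong. Boiling and reduction largely remove conformational differences, and linear imaging takes care of saturation.

But we are counting molecules that reached the membrane, stayed there and bound antibody. Long forms can remain in the gel, while short ones can pass through PVDF or wash off. A gradient gel helps without guaranteeing equal recovery. An apparently scarce fragment could therefore be abundant but poorly retained, and triplicates would repeat the same bias. Our model might then credit that fragment with too much tethering activity per molecule.

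Could we just check that the summed signal stays constant across doses? That would be encouraging, but opposing biases could cancel, and a falling sum could mean either poor transfer or cleavage that destroys the epitope. Since the boundaries are mapped, we can measure the response of each form directly.

So we should prepare the four forms as purified standards, quantify them independently, and run a dilution series of an equimolar mixture on each blot. For each form, the slope of background-subtracted intensity against moles loaded gives a response factor, k. We convert each digest band to moles as n = I/k, then calculate its proportion as n divided by the sum of the four n values. We do this lane by lane and average the triplicates, carrying the calibration uncertainty into the model.

As one check, we should compare the summed moles with the starting protein loaded, since a shortfall would suggest products that our four proportions omit.

We can be fairly confident in the calibrated values. We should expect the factors to differ, though we cannot say by how much, and if they prove equal the calculation reduces to simple band fractions.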